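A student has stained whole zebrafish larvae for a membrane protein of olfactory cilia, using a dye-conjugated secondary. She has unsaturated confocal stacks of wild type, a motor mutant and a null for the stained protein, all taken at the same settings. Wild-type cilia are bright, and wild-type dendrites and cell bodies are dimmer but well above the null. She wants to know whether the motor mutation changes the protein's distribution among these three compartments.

Measure each compartment in the existing stacks and compare genotypes. With a conjugated secondary, intensity is roughly I = B + kC, where C is protein concentration, k is a shared gain and B is background, given by the null. Subtracting and dividing cancels k, so (I_mutant − B)/(I_wild-type − B) estimates relative abundance.

This fails when wild-type kC is lost in background noise, since no decrease could then register. That would call for tyramide amplification. Here, wild-type dendrites and cell bodies clearly exceed the null, so the ordinary, roughly linear stain is right.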